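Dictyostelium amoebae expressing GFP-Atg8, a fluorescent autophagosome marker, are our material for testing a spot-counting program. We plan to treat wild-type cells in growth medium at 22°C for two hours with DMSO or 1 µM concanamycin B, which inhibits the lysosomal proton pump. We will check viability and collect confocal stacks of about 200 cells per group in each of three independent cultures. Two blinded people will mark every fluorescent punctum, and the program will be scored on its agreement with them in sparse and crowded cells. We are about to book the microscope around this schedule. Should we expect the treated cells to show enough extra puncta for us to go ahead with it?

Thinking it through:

Concanamycin B should make GFP-Atg8 structures accumulate by slowing their removal. Growing Dictyostelium cells carry out basal autophagy, and their autophagosomes form within minutes. Normally these fuse with acidic compartments, where the enclosed GFP is quenched and the cargo digested. With the proton pump inhibited, that GFP stays visible for longer. Two hours spans many rounds of formation, so even modest production should leave a surplus, and 1 µM is a reasonable dose for this organism.

The accumulated compartments can continue to fuse and swell, however, so the number of puncta may rise less than their total fluorescence. That would matter in a measurement of autophagic flux. Here the program is judged against people marking the same images, and it needs only a useful spread of counts. About 600 cells per group, with natural variation in expression and autophagic activity, should supply both sparse and crowded examples even if the average increase is moderate. Any GFP-Atg8 aggregates are likewise legitimate objects when the task is to mark every punctum.

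The proton pump also drives the contractile vacuole, so treated cells could take up water faster than they expel it. Growth medium imposes a much smaller osmotic gradient than water or dilute buffer, the exposure is short, and the planned viability check would reveal serious injury. This is unlikely to deprive the test of usable cells.

Finally, vesicles move during a stack, and accumulation continues while successive fields are collected. Movement may blur or duplicate an occasional spot, but the annotators and the program receive identical data, and the agreement between the two people will show how ambiguous those data are. Later fields may be somewhat more crowded, which merely widens the range being tested.

The treated cells are likely to show enough extra puncta for this purpose. Confidence is fairly high in the direction of the change, though lower in its size, on which the scoring depends little. Book the microscope and go ahead as planned.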